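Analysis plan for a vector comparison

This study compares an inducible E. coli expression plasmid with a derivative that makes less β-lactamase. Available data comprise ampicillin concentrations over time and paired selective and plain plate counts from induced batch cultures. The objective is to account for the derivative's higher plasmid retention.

The usual first analysis would relate retention to ampicillin half-life and credit prolonged selection. That association cannot establish cause, because the same gain can arise without ampicillin.

We will therefore induce both constructs with and without antibiotic, calculate retention as selective divided by plain counts, and compare the derivative-minus-parent difference between media at matched times. A smaller difference without antibiotic will support a contribution from selection. Similar differences will be reported as independent of selection, with reduced marker burden as the likeliest, unproven explanation.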